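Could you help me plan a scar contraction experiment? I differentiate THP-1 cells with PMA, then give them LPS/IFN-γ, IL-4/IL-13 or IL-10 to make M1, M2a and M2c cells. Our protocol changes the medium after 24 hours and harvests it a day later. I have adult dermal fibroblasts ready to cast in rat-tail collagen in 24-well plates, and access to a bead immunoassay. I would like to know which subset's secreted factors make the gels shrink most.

The most important change is to keep the medium you now discard. M1 cells release TNF-α, IL-1β and IL-18 early, and little returns after the change. Your usual harvest could therefore give three similar curves from subsets that really differ. First-day medium cannot settle the question alone either, because its LPS/IFN-γ affects compaction directly. You need to measure its secreted factors and rebuild them without the stimuli.

1. Harvest at 24 hours, centrifuge and freeze at −80°C. Refeed with agent-free medium and harvest again at 48 hours. Do this for at least three independent batches.
2. Assay both harvests for TNF-α, IL-1β, IL-18, IL-8, MCP-1, TGF-β, IL-12 and your polarising cytokines. Consider including IL-6.
3. If the distinguishing cytokines persist, your usual harvest may do. Otherwise, make one cocktail per subset by adding recombinant factors to fresh medium at the mean first-day concentrations, omitting the polarising agents.
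4. Incubate each subset's agents in cell-free medium for 24 hours to mimic their decay in culture.
5. Once the gels have set, give them plain medium, first-day medium, aged agents, cocktail, or cocktail plus aged agents.
6. Keep serum equal within each comparison. Try the cocktails at 2.5% and 10%, favouring 2.5% because serum itself drives compaction.
7. Record the starting area, then image at 24, 48 and 72 hours, as differences may emerge late. Percentage compaction is 100 × (1 − area/initial area).

Before ranking the subsets, confirm that cocktail plus agents behaves like first-day medium. If it does not, look for a missing factor or an incorrect active dose. If it does, rank them using the cocktails alone. Comparing agents alone with first-day medium shows whether carryover could explain its activity.

Evidence for this approach is limited, so your own check matters. Your ranking will cover only the included proteins, since cocktails lack vesicles, lipids and two-way signalling.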